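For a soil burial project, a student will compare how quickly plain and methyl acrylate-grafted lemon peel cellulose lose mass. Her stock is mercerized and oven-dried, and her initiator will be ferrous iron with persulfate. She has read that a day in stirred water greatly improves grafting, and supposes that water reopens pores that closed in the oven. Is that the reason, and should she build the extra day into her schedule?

**1. Is her explanation correct?**

It may be, but it has not been demonstrated. Swelling could make reactive sites accessible, yet prolonged stirring could also work merely by wetting the powder and breaking up lumps. What she can count on is the outcome. At 55 °C, dried, mercerized citrus cellulose gains more than 80% in mass after the soak, and roughly 2% without it. If she skipped it, she would bury two almost identical materials and might conclude that grafting has no effect on decay.

**2. How should she prepare the grafted fiber?**

She should stir 0.5 g slowly in 100 mL of water for 24 h at room temperature. She then warms that suspension to 40 °C, adds equimolar ferrous ammonium sulfate and potassium persulfate, and stirs for 10–15 min. A few millimolar of each is only a first estimate, to be tuned by trial. Next she slowly adds distilled methyl acrylate to 0.24 mol/L and holds the mixture at 55 °C for 120 min, in air under a condenser. Nitrogen would not raise the gain, and using half the iron would lower it.

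Finally, she washes the fiber with water, removes homopolymer by 72 h of Soxhlet extraction with acetone, and dries and weighs it. The increase divided by the starting dry mass, times 100, is her percentage gain.

**3. Could she ever drop the extra day?**

Once soaked fiber is grafting well, she can test that with four 0.5 g portions of one dried batch. Two get the full soak, and two are thoroughly dispersed in water immediately before reaction. All get the same reagents and extraction. Similar gains would let her switch to dispersion, whereas a clear lead for the soaked pair means keeping the day. Since she needs only a few batches for burial, she should schedule the full 24 h for each.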